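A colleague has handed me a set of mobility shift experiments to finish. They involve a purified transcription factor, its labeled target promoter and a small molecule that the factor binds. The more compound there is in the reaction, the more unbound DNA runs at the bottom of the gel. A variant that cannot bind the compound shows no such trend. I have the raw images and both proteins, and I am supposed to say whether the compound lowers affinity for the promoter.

Above all, I must count soluble complex separately from DNA that never entered the gel. The compound might just stop protein and DNA from precipitating together, which would brighten the bottom band with little change in affinity. The variant would be unresponsive either way.

I will express free band, discrete complex, well and smear as fractions of the DNA-only lane's total, and treat whatever falls short of one as missing. Free DNA gained at the expense of complex suggests release. A gain at the expense of well or missing material suggests improved solubility.

Next I will see whether unrelated DNA disappears too, and whether spinning removes signal from reactions with and without compound.

Then I need Kd values from cleared solutions, probably by thermophoresis, with no compound, saturating compound and a nonbinding analogue. Heavy losses in the spin mean reducing protein or adjusting the buffer first. I will write "lower affinity" only if the fold increase in Kd clearly beats both replicate scatter and whatever the analogue does.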